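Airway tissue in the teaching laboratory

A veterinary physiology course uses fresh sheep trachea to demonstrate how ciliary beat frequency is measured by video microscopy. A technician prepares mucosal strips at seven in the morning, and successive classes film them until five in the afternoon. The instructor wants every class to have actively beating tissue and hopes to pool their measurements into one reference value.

Such strips usually wait in physiological saline, which lacks the potassium and glucose that prolong beating. Mouse trachea stays active for twelve hours at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, with no calcium, magnesium or buffer added. Its frequency nevertheless increases by approximately a third, whereas it drops without the sugar. The evidence is slight and does not cover sheep. Try the mixture for ten hours beside serum-supplemented L-15, monitoring frequency, flow, viability and pH, and report each class's values by time since dissection instead of pooling them.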